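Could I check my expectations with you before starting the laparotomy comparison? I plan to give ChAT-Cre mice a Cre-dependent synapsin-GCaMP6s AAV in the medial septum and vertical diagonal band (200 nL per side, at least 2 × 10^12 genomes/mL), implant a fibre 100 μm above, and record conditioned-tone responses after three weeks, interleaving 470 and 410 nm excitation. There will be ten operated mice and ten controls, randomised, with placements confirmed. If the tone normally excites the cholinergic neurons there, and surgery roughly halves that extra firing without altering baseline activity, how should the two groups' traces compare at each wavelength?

At 470 nm, I'd expect a tone-locked rise in both groups, with the operated mice showing roughly half the control ΔF/F. At 410 nm, both should stay nearly flat and look much alike.

Cre restricts the sensor to cholinergic neurons, so their extra firing lets in calcium and brightens GCaMP6s under 470 nm light. Three weeks is normally enough for expression, and your fibre is close enough to collect the signal. The sensor is slow, so you'll see a smooth swell that decays over a second or more once firing subsides. With baseline activity unchanged, half the extra spikes should give about half the rise, although the relationship isn't exactly linear. Meanwhile, 410 nm is close to the isosbestic point, where fluorescence barely depends on calcium, so at most you might see a slight dip during large responses.

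I do wonder about movement, since the groups may freeze differently to the tone. But to mimic your effect, it would have to cause sizeable tone-locked shifts in light collection, and those would appear at both wavelengths, which is what your interleaved reference corrects for. Differences in expression and placement will add scatter, but with ΔF/F, randomisation and confirmed placements, they shouldn't favour either group.

So I'd go ahead. Fit the 410 trace to the 470 trace, subtract it, and compare the normalised peak or area using one average per mouse.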